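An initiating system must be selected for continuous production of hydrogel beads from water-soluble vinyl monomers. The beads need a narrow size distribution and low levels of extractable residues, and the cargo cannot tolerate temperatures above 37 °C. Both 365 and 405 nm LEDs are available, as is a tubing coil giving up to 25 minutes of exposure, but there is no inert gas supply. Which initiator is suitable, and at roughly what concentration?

Use LAP at about 0.25 wt% of the aqueous phase, adjusting between 0.1 and 0.5%. It dissolves directly in water, works at room temperature and brings no dispersants. Water-dispersible TPO is less suitable because its surfactant adds extractables and lowers interfacial tension, which can broaden droplet sizes even at 0.1 wt% powder.

1. Start with 365 nm at roughly 10 to 30 mW/cm², since LAP absorbs much more strongly there. Choose 405 nm with a longer exposure if the cargo is UV sensitive.

2. Limit oxygen by vacuum degassing both phases and using gastight syringes. Use glass or FEP for the coil, as silicone is very permeable. If beads remain tacky, raise the intensity, exposure time or monomer concentration before adding initiator.

3. Compare exposures of 2, 5, 10 and 20 minutes. Measure extracted monomer, ideally by HPLC, and choose the shortest that meets your limit, because beads gel well before conversion is complete.

4. Cool the coil and check the outlet temperature, since both the LEDs and polymerisation add heat. Shield the feed and junction from light.

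5. Remove the oil, wash until residues are acceptable, and check cargo activity, as radicals can damage it.

Irgacure 2959 at about 0.5% is an alternative if lithium is unacceptable, but it is slow at 365 nm and ineffective at 405 nm. For opaque or light-sensitive cargo, ammonium persulfate with separately delivered TEMED works, though it needs more washing.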